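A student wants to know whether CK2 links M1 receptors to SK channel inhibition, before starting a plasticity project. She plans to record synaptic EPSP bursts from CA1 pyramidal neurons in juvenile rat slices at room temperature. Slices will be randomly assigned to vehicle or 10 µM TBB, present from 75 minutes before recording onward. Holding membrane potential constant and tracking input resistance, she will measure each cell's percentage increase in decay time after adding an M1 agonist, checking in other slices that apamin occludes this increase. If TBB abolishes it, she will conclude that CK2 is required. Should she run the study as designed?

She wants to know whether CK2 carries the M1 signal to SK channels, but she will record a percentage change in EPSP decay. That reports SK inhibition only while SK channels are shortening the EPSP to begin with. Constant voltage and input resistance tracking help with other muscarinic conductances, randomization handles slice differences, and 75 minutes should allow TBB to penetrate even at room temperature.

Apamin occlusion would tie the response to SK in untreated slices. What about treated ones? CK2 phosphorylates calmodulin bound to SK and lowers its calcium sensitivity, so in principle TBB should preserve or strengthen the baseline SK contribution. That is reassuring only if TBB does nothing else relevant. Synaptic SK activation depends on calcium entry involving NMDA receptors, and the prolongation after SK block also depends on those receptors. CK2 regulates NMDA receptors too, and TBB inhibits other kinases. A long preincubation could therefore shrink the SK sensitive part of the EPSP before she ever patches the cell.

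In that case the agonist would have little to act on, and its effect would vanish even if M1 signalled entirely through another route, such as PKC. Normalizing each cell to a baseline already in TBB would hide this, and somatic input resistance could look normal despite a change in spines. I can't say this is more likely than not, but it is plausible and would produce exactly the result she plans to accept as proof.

What would separate a blocked pathway from an altered EPSP? She needs a readout that bypasses the synapse, which means SK current itself. Limited experimental evidence adds the direction: TBB alone can prolong decay, even in apamin, so the agonist appears blocked while still inhibiting SK. Labs' results are mixed, so she should check by washing TBB onto untreated cells for 20 to 30 minutes. If raw decay slows, an apparent block is inconclusive.

She should not run it as designed. After vehicle or TBB preincubation, she should use perforated patch voltage clamp in 1 µM TTX and 10 µM XE-991, stepping from −50 to +10 mV for 100 ms. She should measure the tail current back at −50 mV at baseline, in agonist and finally in 100 nM apamin.

Subtracting the apamin value from the other two gives the SK current before and after agonist. If CK2 is required, TBB should move the fraction remaining toward one. Equal inhibition in both groups would argue against that requirement.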